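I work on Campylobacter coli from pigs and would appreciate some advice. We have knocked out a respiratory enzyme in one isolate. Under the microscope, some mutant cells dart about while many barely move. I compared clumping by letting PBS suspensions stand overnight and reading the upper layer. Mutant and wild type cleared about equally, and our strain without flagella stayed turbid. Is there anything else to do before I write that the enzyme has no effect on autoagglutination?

Yes, repeat the comparison in another medium first. Your control shows that the assay detects total loss of flagella, but your mutant may have only a partial impairment. In the related C. jejuni, both PBS and plain Mueller-Hinton (MH) broth can hide a partial defect that appears at 24 hours in MH broth with 0.002% Tween-20. Support for that recipe is limited even in C. jejuni, so you will need to check whether it carries over.

Begin with overnight MH agar cultures of the wild type, the aflagellate control and, ideally, three separately derived knockouts, since phase variation can alter a single clone. Collect the cells in MH broth, then make suspensions at an OD600 of 1.0 in each of the three media. Use triplicate glass tubes holding 5 mL. Each detergent tube gets 10 µL of 1% Tween-20.

Straight away, draw off the uppermost 1 mL for a starting OD600, blanking with the same medium. Let the rest stand still in room air at room temperature. Carefully read the uppermost 1 mL after 24 hours, your main endpoint, and once more after 48. Express each result as 100 × (starting OD − later OD) / starting OD.

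Look for knockout values between those of the wild type and the control. A gap that disappears on the second day suggests slower clumping. Should both wild type and knockouts clear within a day, set up extra tubes to read sooner. Once you have chosen the conditions, keep them fixed for repeats with fresh cultures.

Finally, complement the gene, count flagella by electron microscopy and measure swimming in 0.4% MH agar. Describe every medium in your paper. If none shows a gap, say that you detected no difference under those conditions.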